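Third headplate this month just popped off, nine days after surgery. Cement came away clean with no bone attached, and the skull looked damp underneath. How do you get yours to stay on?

Your cement most likely never bonded, because the skull was wet or still carried periosteum. A clean release points to surface preparation, though some of that dampness may have seeped in after loosening. Assuming these are mice, here is what I'd do next time.

1. Expose as much skull as you reasonably can and scrape off all the periosteum, right out to the edges. A brief swab of 3% hydrogen peroxide helps, followed by a thorough saline rinse.
2. Stop every bleeder with pressure or gelatin sponge, then seal the skin margins with a little Vetbond so fluid can't creep in.
3. Crosshatch the bone lightly with a scalpel, avoiding the sutures.
4. Air dry until the bone is matte, then watch it for a minute. Any spot that turns shiny needs more attention.
5. Use C&B Metabond or Super-Bond, since ordinary dental acrylic barely adheres to bone. Apply the dentin activator for about 10 to 30 seconds, rinse and dry again.
6. Mix in a chilled dish and apply while runny, keeping it on bone only. Seat a roughened, degreased plate and leave it untouched for ten minutes.
7. Allow about a week before head fixation, then habituate gradually.

If you already do all that, suspect tired catalyst, especially with three failures in a month. Mix a test blob, which should be hard in about ten minutes, and replace the catalyst if it stays rubbery. Check the failed caps too: a thin film of tissue suggests regrowth, while pus, odor or soft bone suggests infection. If they come off during fixation, make sure tightening the clamps doesn't twist the plate.

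Should it happen again, add one or two small anchor screws away from your recording site (in rats, use screws from the start). Have the vet see this animal today, since the exposed skull needs covering and analgesia, and decide together whether reattachment is appropriate.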